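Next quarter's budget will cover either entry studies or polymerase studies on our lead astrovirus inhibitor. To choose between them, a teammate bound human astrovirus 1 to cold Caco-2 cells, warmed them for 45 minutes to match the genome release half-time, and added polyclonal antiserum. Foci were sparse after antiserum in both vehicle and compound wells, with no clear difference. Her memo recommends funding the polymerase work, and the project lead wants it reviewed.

Hold the funding decision, because these sparse controls cannot exclude an entry effect. Uptake precedes genome release, yet astrovirus half-escape from antiserum can take around two hours. Other antibodies and viruses can give much shorter times.

She should run vehicle alone with the same virus, cells and antiserum at 0, 30, 60, 120, 180 and 240 minutes, expecting almost no foci at zero. She should find where counts reach half the no-antiserum value, widening the range if necessary, and retest there against each treatment's own no-antiserum wells. A reduced fraction would favor entry studies.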